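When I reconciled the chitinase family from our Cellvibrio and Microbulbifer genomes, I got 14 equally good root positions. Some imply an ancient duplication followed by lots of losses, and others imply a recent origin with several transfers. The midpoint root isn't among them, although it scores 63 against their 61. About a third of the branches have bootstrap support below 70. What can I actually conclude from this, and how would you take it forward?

You can conclude that the family's history conflicts with the species tree as reconstructed, but not whether it is ancient or recently acquired. The 14 roots tie only under your chosen costs, and 63 against 61 is too small a gap to reject the midpoint root. Weak branches alone could account for it, since tree errors get counted as events.

I'd take it forward in this order:

1. Check the domains. Chitinases shuffle their binding modules, so align only the catalytic domain, and keep GH18 and GH19 separate.
2. Add homologues from other genera and rebuild the tree. This is the most informative step. Copies nested among different outside groups favour transfer, while two clades that each track the species tree favour an old duplication.
3. Root by minimal ancestor deviation (MAD), which uses branch lengths and suffers less from tree error and transfer. With your weak branches I'd prefer it to the 14 parsimony roots, unless lineages evolve at very uneven rates.
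4. Give 1,000 bootstrap trees to ALE or AleRax, which estimate event rates and average over roots and topologies. If you stay with parsimony, allow branches below 70 to rearrange and test the events at transfer costs from 2 to 6, with duplication at 2 and loss at 1. For choosing a root, use 5, since cheap transfers tend to misplace it.
5. Compare gene neighbourhoods. Conserved flanking genes across both genera support inheritance, whereas different insertion sites near mobile elements support transfer.

Report the events that survive across roots and costs. If both histories persist, present both and call the origin unresolved.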